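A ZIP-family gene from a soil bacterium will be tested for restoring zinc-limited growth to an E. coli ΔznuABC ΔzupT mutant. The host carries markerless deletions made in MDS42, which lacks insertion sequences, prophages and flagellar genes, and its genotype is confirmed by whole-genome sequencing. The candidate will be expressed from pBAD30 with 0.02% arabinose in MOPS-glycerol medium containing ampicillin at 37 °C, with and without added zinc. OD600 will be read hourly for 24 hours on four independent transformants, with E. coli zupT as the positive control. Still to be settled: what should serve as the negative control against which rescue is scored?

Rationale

Rescue will appear as better growth without added zinc, so the comparator must share every other plausible cause of better growth. The options are the untransformed host, the uninduced construct, empty vector, or a transport-defective version of the candidate.

Medium effects come first. Arabinose can serve as a small carbon supplement in this background, and any reagent can carry trace zinc. An uninduced culture would differ in both respects, and slight promoter leakage might supply enough transporter to rescue it. The untransformed host cannot grow in ampicillin. Empty pBAD30 in the same induced medium matches sugar, antibiotic, contaminating metal and residual uptake through other host routes.

Genetic escape could also resemble complementation. However, the confirmed deletions cannot simply revert, and the host has no insertion sequences to activate another uptake pathway. Point suppressors remain possible, but would be expected to cause sporadic, late outgrowth, which hourly curves from four independent transformants would distinguish from consistent rescue.

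The remaining question is whether producing a foreign membrane protein could improve growth without transporting zinc, which would argue for an inactive mutant. Expression burden normally slows growth, working against a false positive, and the zinc-supplemented cultures will reveal it. Membrane damage sufficient to admit zinc indiscriminately would probably also impair respiration-dependent growth on glycerol. Moreover, a substitution in an uncharacterized ZIP might leave residual activity or prevent folding, making it an uncertain baseline. Such a mutant suits a later study of mechanism, whereas the present claim is only that the gene restores growth. Meanwhile, the zupT control will show whether the medium permits a detectable rescue at all.

The negative control will be the same deletion strain carrying empty pBAD30, as four independent transformants grown with identical arabinose and ampicillin, with and without added zinc. Rescue will be scored as a reproducible advantage over that control under limitation, narrowing or disappearing with supplementation. Confidence in this choice is high, and no further control is needed.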